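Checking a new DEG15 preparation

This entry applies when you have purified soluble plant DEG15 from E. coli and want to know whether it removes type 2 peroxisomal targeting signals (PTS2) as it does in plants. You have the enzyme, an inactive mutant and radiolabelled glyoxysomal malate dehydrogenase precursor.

Most people would first look for mature malate dehydrogenase. However, unrelated proteases also generate it in vitro, as does DEG15 acting as a general protease.

1. Test fresh enzyme on thiolase and glyoxysomal citrate synthase precursors, because these discriminate better.
2. Include buffer-only and inactive-mutant reactions to reveal background cleavage.
3. Require discrete mature-sized products from both precursors, absent from controls, because degradation alone is not processing.
4. Keep this criterion even if every batch fails, since bacterial DEG15 may lack specific activity despite calcium and calmodulin.
5. Check with plant-derived DEG15 dimer if possible, because this assay still needs validation.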